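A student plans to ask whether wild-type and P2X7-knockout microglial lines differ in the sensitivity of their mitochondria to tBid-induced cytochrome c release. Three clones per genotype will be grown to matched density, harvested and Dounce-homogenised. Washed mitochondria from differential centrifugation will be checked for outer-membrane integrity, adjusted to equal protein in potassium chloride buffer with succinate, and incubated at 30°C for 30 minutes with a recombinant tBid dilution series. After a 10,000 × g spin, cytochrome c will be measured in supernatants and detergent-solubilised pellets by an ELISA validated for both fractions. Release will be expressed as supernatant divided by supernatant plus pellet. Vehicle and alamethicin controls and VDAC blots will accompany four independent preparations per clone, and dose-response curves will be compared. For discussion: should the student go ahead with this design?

The moment I want to examine first is the harvest, when damaged microglia spill ATP onto their neighbours. Wild-type cells could open P2X7 channels, take up calcium and stress their mitochondria, while knockout cells would be spared. That could mimic a difference in sensitivity. However, P2X7 needs high ATP concentrations, roughly hundreds of micromolar or more, and ordinary harvesting dilutes and washes away what leaks. Homogenisation is normally done cold with a calcium chelator, and it ends signalling across the plasma membrane. The integrity check and vehicle control should also expose appreciable damage, so I do not think this risk holds up.

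Next I follow a mitochondrion through the washes. It loses cytosolic BAX and other soluble regulators but keeps BAK and its membrane-bound restraints. Its response to tBid will therefore reflect what the organelle carries with it. That would limit a claim about whole-cell apoptosis, but the student is asking about the mitochondria themselves.

During incubation, succinate supports respiration, and the potassium chloride helps cytochrome c detach from the inner membrane once the outer membrane opens. In a low-salt buffer it might stay bound and hide permeabilisation. Thirty minutes at 30°C is a mild exposure, and spontaneous leakage would appear with vehicle. High tBid doses may saturate release, but the dilution series covers the informative range.

At the spin, mitochondria pellet while freed cytochrome c stays above them. Detergent could distort the ELISA, but both fractions are validated. Dividing by the total accounts for differences in cytochrome c content, and alamethicin shows how much can be released. Equal protein might conceal unequal mitochondrial loading, changing the effective tBid dose, but the VDAC blots would reveal that. Three clones per genotype guard against one unusual line.

I would tell the student to go ahead as planned. I am reasonably confident that the risk of a handling artefact is low and that the curves will fairly compare the tBid sensitivity of these isolated mitochondria.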